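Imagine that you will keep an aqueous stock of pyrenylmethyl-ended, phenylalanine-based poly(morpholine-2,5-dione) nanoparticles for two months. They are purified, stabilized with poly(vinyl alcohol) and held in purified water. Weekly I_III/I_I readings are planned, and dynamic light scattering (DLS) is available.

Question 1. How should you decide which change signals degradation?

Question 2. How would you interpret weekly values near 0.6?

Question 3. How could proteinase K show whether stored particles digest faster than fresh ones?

Answer 1. Hydrolyse a control deliberately, and expect a rise instead of the fall familiar from free pyrene. At about 6.5 µg/mL, excite at 339 nm and divide emission at 387 nm by that at 376 nm. Measure triplicates with and without 2 mM NaOH, with DLS, before and after 24 hours at 37 °C. Treated samples alone should gain roughly 0.06 to 0.08 and lose count rate.

Answer 2. Intact particles give this water-like value, so it does not mean that the label has escaped. Suspect hydrolysis if readings climb beyond the baseline scatter of about 0.01. Slow ageing may not mimic base treatment, so follow the count rate too.

Answer 3. Digest both with about 167 µg/mL enzyme at 37 °C, recording until the ratio peaks and partly falls back. An earlier peak indicates faster degradation, though you should verify this use on aged particles by DLS. About a third of the count rate remains at the peak, so it is not completion. Compare peak times if the control passed, and rely on DLS if it failed.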